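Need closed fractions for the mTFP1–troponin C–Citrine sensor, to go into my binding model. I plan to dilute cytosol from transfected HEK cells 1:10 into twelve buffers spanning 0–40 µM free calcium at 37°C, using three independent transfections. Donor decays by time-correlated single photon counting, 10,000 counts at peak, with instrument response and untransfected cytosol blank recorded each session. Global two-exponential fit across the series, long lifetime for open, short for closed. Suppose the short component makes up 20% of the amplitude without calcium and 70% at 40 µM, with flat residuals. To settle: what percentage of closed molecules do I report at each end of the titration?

Let's begin with what an amplitude counts. Immediately after the pulse, each excited donor emits at the same radiative rate, whether or not FRET subsequently shortens its life. Pre-exponential amplitudes therefore track molecule numbers. We would divide by lifetime only if the software had given us intensity fractions.

Could the donor itself supply the short component? That is a serious problem with ECFP, but mTFP1 decays almost as a single exponential. To explain our baseline, it would need a fifth of its amplitude in a fast component, which is unlikely, and that still wouldn't explain the calcium-dependent rise. A donor-only decay at 37°C would bound any small contribution.

Next we ask what Citrine does besides accepting energy. If it is immature, protonated or bleached, a closed sensor looks open. Citrine matures well at 37°C and tolerates chloride, and its pKa near 5.7 leaves little protonated at neutral pH. Calcium binding to EGTA releases protons, so we set the pH of each finished buffer, and gentle excitation limits bleaching. As a rough illustration, 90% functional acceptor would turn 20% and 70% into 22% and 78%. That is a modest scale error, and a constant factor leaves the fitted affinity and cooperativity unchanged.

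Finally, the diluted cytosol brings autofluorescence, scatter and some calcium binding. Our blank and instrument response address the first two, and millimolar calcium buffer should dominate the third.

So we report about 20% closed without calcium and 70% at 40 µM, with no lifetime weighting, stating that these are two-state, high-FRET fractions uncorrected for dark acceptor. We let both endpoints float in the binding model rather than forcing them to zero and 100%, since closed and calcium-bound need not be identical populations.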